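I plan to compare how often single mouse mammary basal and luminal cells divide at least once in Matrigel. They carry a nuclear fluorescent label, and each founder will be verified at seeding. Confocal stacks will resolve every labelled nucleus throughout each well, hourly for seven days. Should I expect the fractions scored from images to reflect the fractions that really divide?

**Best answer:** Most people would worry about doublets, but verifying each founder settles that.

The subtler question is whether a positive must grow to some size before it registers. Any such hurdle selectively removes weak cases. With ordinary organoid counts, small luminal clones escape notice, and luminal progenitor frequency comes out at about half its replating value.

That bias needs a detection limit above the smallest true positive. Your smallest positive is two cells, and you resolve individual nuclei throughout the well, so the hurdle is absent.

Expect the images to give sound division frequencies for both populations under your conditions. Score a well when its founder becomes two cells, divide by the number of verified founders, and compare the fractions.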